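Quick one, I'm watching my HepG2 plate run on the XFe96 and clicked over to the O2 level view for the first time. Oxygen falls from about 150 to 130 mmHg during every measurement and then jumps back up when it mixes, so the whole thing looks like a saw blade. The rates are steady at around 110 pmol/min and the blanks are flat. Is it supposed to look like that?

Yes, that saw blade is exactly what it should look like. For each measurement, the probes lower to trap a couple of microlitres of medium above the cells, which draw down the oxygen in that tiny chamber. The probes then lift and mix, bringing oxygen back to ambient. The software calculates OCR from each downward slope, so every tooth becomes one point on your rate graph.

A fall from 150 to 130 mmHg gives a clear signal with plenty of oxygen to spare. A steady 110 pmol/min is comfortably within range for the XFe96, and flat blanks are just what you want.

If you're injecting stress test drugs, expect shallower teeth after oligomycin, deeper ones after FCCP, and nearly flat ones after rotenone and antimycin A. The FCCP step is worth a glance in this view. Oxygen should still fall fairly straight and recover to about its starting level between measurements. If it drops to a few tens of mmHg and flattens, or stops recovering, you may be underestimating maximal respiration, so seed fewer cells or lengthen the mix next time.

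For now, let it run.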